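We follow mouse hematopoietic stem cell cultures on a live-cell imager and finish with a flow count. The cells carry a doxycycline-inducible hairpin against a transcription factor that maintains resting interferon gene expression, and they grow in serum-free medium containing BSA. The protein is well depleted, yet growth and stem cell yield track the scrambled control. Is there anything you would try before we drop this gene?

Most people would add more doxycycline, but deeper knockdown may change nothing. Albumin media promote differentiation and inflammatory cytokines, which may stand in for the basal interferon signaling you removed. Repeat both hairpins, using each donor's cells, in your current medium and in albumin-free F-12 with 0.1% polyvinyl alcohol, insulin-transferrin-selenium-ethanolamine, 10 ng/ml SCF and 100 ng/ml TPO. Compare log knockdown-to-scrambled ratios of absolute stem cell counts between media, paired by donor. A deficit confined to polyvinyl alcohol shows a medium-dependent requirement, though it does not prove that cytokines hid it.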